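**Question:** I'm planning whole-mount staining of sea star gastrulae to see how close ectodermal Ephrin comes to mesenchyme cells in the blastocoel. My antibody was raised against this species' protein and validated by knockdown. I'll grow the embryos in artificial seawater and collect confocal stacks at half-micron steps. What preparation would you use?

**Best answer:** Cross-reactivity is the usual concern, but your validated antibody covers that. I'd think harder about locating the edge of a living distribution in preserved material. Fixation can remove parts of a specimen and leave a perfectly plausible remainder. Something comparable occurs in resin-embedded muscle, which can inexplicably lose its collagen X-ray peaks while keeping those from its filaments.

Your plausible remainder would be the ectodermal cell bodies. If Ephrin also travels inward on fine projections, losing those would exaggerate the gap to the mesenchyme.

In sea urchins, most Ephrin signal is on just such projections, called cytonemes. Methanol and ordinary seawater or buffered formaldehyde lose them despite good ectodermal staining, whereas PEM fixative keeps them. Sea stars may differ, so run a pilot. Drain some embryos and fix for 20 minutes in at least 20 volumes of 4% formaldehyde, 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Compare them with seawater-formaldehyde siblings using phalloidin, and spend your antibody on the preparation that retains long basal threads.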